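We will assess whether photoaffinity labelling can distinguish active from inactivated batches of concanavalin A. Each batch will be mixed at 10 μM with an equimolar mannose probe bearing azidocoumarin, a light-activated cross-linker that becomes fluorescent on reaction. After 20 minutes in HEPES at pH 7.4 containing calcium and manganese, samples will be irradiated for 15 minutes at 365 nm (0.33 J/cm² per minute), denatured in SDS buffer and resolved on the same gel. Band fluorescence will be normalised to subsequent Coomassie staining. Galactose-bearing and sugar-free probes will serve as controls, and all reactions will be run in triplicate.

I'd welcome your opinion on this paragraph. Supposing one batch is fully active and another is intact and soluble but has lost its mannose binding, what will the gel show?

Active concanavalin A, supplied with calcium and manganese, will hold some of the mannose probe in its binding site, where irradiation can attach it covalently. Occupancy will be partial at 10 μM, but in-gel fluorescence needs only a small labelled fraction. The inactive batch can acquire label only nonspecifically.

Might the ultraviolet light also bleach or detach the new fluorophore? The total dose is about 5 J/cm², which is ordinary for photolabelling, and neither the coumarin nor its linkage should be extensively destroyed by it. Both batches also receive the same exposure, so any partial loss would dim them proportionally and preserve the contrast.

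The gel should therefore show a clear fluorescent band at about 26 kDa, the subunit mass, for the active batch with the mannose probe. The inactive batch will give only a faint background band, similar to the galactose and sugar-free controls for either batch. Coomassie staining will be comparable throughout, so normalised fluorescence will distinguish the two batches.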